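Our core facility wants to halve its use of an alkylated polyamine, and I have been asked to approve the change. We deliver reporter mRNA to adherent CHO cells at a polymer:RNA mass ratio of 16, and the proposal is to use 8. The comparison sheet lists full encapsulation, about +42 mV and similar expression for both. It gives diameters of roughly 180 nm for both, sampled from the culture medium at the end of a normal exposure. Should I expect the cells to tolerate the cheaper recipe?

Cutting back a carrier like this can backfire if the remaining polymer covers the RNA but no longer keeps the particles apart. Then I would expect micron-sized clumps, and possibly a jump in expression together with more dead cells, however good the zeta potential looked.

The sheet answers that question. Ratio 8 is about 180 nm, the same as ratio 16, and it was measured in medium after a full exposure. Both are dispersed where it matters, so the ordinary reasoning holds. At the same RNA dose, less polymer means less free polycation, and I expect viability to be as good or better.

I will do our normal check for a recipe change by running the two ratios side by side with untreated wells, keeping the buffer, timing and cell density the same, and reading viability and reporter signal the next day. If ratio 8 meets our usual acceptance limits, I will sign off. My approval will cover ratio 8 under these mixing conditions, since the sheet says nothing about going lower.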